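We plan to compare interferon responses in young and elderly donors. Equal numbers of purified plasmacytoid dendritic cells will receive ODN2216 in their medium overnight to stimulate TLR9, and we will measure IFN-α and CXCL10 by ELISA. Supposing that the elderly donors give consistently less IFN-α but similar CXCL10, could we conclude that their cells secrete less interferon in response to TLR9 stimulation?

**Best answer:** Blood counts vary with age, but plating equal numbers takes care of that.

One product falling while another holds steady can be deceptive, because a general failure of protein synthesis may spare a few messages. Monocytes lipofected with this kind of G-rich DNA lose most of their translation, and their interferon with it, yet keep releasing CXCL10.

For that to spoil your comparison, the DNA would have to silence the very response you are using it to provoke. You have plasmacytoid dendritic cells responding through TLR9, and their TLR-driven interferon is not suppressed in this way. ODN2216 is a standard stimulus for them.

So yes, read the ELISA as usual. Run both age groups on the same plates, treat each donor as one replicate, and report lower IFN-α secretion. CXCL10 cannot certify normal translation, but your conclusion doesn't ask it to.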